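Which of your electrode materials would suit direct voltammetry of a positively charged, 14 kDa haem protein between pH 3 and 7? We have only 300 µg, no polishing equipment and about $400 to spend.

Disposable screen-printed carbon, ideally modified with carboxylated carbon nanotubes, is the best starting point. It needs no polishing, and its acidic surface groups attract positively charged proteins. I can't confirm stock or prices, but a pack and connector should typically fit within $400.

Your 300 µg is about 21 nmol, so use adsorbed films to make it last:

1. Prepare a 100 µM stock, about 210 µL, and freeze small aliquots.
2. Record a blank in 10 to 20 mM buffer at pH 7, since carbon's own surface peaks can resemble a protein signal.
3. Put 2 to 3 µL of stock (about 3 to 4 µg) on the working electrode, keep it humid for 20 minutes, and rinse.
4. Scan at 20 to 100 mV/s, initially from +0.4 to −0.5 V, with oxygen excluded and salt kept low.
5. Collect your essential data near neutral first. Then work down towards pH 3 in small steps, using a fresh film for each point below 5 and returning it to 7 to check recovery.

Binding may weaken below about pH 4 to 5 as the carboxyl groups protonate. If so, try a thin Nafion overcoat, which stays charged, on a fresh film and check whether it shifts the potential. If the peaks still vanish for good, the surface may be distorting the protein, which can happen even when it tolerates that pH in solution. Stay above that pH or test another surface. If carbon gives poor peaks, screen-printed gold with a mixed carboxyl and hydroxyl thiol layer is often gentler, though best above pH 5.

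Use a separate Ag/AgCl reference if possible, because printed silver references shift with buffer composition.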